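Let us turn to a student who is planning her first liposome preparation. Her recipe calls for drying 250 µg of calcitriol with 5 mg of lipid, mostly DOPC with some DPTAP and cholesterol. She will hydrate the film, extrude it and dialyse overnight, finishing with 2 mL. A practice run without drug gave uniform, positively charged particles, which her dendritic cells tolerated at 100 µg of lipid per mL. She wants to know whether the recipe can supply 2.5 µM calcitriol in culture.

When does a recipe like this run into trouble? It happens when the main phospholipid is saturated DSPC. Those cholesterol-containing vesicles end up with only about 2% of the calcitriol, whichever charge they carry, probably because tightly packed chains exclude it. Now look at her ingredients. She is using unsaturated DOPC, which holds about 60%, so she can go ahead as written.

First, she estimates her stock. The micromolar concentration is 2.4 times the input in micrograms, times the fraction retained, divided by the final volume in millilitres. For her, that is 2.4 times 250 times 0.6 over 2, or 180 µM.

Second, she checks the top dose. Each millilitre of culture needs about 14 µL of stock, which carries at most about 35 µg of lipid. That is a small volume, and the lipid is well within what her cells tolerate.

Third, she makes the batch, setting aside a sample before extrusion and another after dialysis. She measures calcitriol and lipid in both by reversed-phase chromatography, as she would for any new preparation. Remember that 60% is a planning figure from a single laboratory, and her cholesterol content or dialysis conditions may shift it.

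Fourth, she calculates percentage loading as 100 times the final drug concentration over the starting concentration, corrected for any change in volume. Setting this beside lipid recovery tells her how much of the loss was simply lost vesicles.

Finally, she dilutes according to the measured concentration. She includes empty liposomes at the same lipid dose, and free calcitriol for comparison. If she returns to the stock after storage, she assays it again.

So the answer to her question is yes. The recipe should reach her dose comfortably, and she has no reason to reformulate.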